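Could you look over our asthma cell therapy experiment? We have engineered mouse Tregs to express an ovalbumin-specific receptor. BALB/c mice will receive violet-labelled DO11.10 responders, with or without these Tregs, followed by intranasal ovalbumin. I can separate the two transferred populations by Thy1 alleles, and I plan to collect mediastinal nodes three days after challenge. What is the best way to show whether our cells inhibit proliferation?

Harvest both groups on days 3, 4 and 5, taking lungs and spleen alongside mediastinal nodes. Count responders absolutely and compare dye profiles everywhere. Your Tregs may detain divided cells that would normally leave, making an effective therapy look stimulatory in a lone node sample.

Read the organs together. Crowded nodes with sparse lungs and spleen point to retention. Brighter dye and fewer responders throughout, without increased death, indicate inhibited division. The evidence for retention is indirect and comes from one infection model, so first check your timing with responders alone.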